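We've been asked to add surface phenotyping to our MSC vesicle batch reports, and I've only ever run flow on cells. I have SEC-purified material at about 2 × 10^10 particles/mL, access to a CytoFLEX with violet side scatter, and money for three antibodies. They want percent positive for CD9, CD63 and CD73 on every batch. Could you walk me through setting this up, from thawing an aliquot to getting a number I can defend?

I'd buy all three antibodies in PE and stain separately, which gives bright signals without compensation. Borrow or budget for a PE isotype, sized polystyrene beads and PE calibration beads.

Thaw a single-use aliquot and mix gently. Spin the antibodies at 17,000 g for 10 minutes to remove aggregates. Start with 10 µL of vesicles in 20 µL total for an hour at room temperature in the dark. Titrate each antibody from about 0.25 to 20 µg/mL against matched isotype. Small, crowded reactions can undercount CD63 even at a plateau. This may vary with clone and vesicle source, so also try 100 µL at the same antibody concentration, and fewer vesicles. Keep the cheapest condition where percent positive stops rising, and fix that volume and particle input for every batch.

Trigger on violet side scatter height, just above the noise in 0.1 µm filtered PBS. Dilute about 1:500 (less for more dilute stains) and record for two minutes at 10 µL/min, aiming for a few thousand events per second at most. Check that twofold dilutions halve the counts without changing brightness, which excludes swarming.

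Run buffer, antibody alone, unstained vesicles, isotype and identically processed unconditioned medium. Treatment with 0.1% Triton X-100 should remove most positives.

Set the PE gate at the 99.5th percentile of unstained vesicles, raising it if the isotype runs higher. Within a fixed scatter gate, divide positives minus antibody-only events by total minus buffer events, using equal volumes.

Report this as the percentage of detected particles, with size and fluorescence limits calibrated in FCMPASS, because the smallest and dimmest vesicles are missed. Freeze plenty of reference aliquots now and run one with every batch to catch drift.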